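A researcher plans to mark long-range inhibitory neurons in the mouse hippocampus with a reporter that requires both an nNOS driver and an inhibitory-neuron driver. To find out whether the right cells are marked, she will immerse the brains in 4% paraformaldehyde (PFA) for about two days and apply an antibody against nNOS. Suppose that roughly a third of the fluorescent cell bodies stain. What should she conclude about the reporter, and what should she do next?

**Question 1. Would this result show that two thirds of the marked cells are the wrong type?**

No. That reading assumes that the antibody finds nNOS wherever it is expressed. In this population, two days in 4% PFA leaves many expressing cells without a detectable somatic signal. The same genetic label gives roughly 75% overlap when the brain spends under a day in 1% PFA. A result near one third is therefore expected from her preparation, and it gives her no sound basis for rejecting the reporter.

**Question 2. How should she repeat the measurement?**

Above all, she should drop-fix fresh brains in 1% PFA and remove them before 24 hours have passed. This roughly doubles the overlap. High concentration may be what suppresses the signal, although prolonged exposure could be responsible instead, and lowering both works in either case.

She should then stain 50 µm sections with rabbit anti-nNOS (Cayman 160870) diluted 1:1000. About a quarter of the marked somata will remain unstained, so she should look along their dendrites, where some cells have their only visible nNOS. Each signal must lie within the reporter-filled cell. She should tally dendrite-only cells separately and leave the identity of wholly unstained cells open.

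**Question 3. What else does she need before accepting the label?**

She needs separate checks on the stain and the reporter. More staining is not automatically specific staining, so she should run a no-primary control and preferably nNOS-knockout tissue. CA1 pyramidal cells cannot serve that purpose, because their somata and dendrites also seem to stain after 1% PFA. To test for recombinase-independent expression, she should inject mice lacking one or the other recombinase and confirm that they have no reporter.

If those controls are clean and most marked cells stain in the lightly fixed tissue, she should accept the label and proceed.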